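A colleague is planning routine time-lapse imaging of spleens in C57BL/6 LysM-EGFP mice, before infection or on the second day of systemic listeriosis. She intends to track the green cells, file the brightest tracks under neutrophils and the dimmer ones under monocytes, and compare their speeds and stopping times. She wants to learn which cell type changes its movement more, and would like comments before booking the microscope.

The tracking can stay, but the filing rule has to change. It works in healthy spleens, where neutrophils carry more EGFP than monocytes. With Listeria established in the spleen, that gap closes. Both of her infected categories would be mixtures, so a change in monocyte movement could be written up as a neutrophil response.

She should describe the tracks as myelomonocytic and pool the controls in the same way. This sacrifices the comparison between subsets, which would need a second label.

Before assigning any infected track by intensity, she would need independent evidence from about three control and three matched infected animals. That means staining for viability, CD11b, Ly6C and Ly6G (clone 1A8), drawing subset gates without the green channel, and overlaying EGFP distributions collected at identical, unsaturated settings. Only separation in both groups, followed by confirmation under the microscope, would support a cutoff.

Since comparing the two cell types is her whole purpose, I recommend that she add a subset label before booking.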